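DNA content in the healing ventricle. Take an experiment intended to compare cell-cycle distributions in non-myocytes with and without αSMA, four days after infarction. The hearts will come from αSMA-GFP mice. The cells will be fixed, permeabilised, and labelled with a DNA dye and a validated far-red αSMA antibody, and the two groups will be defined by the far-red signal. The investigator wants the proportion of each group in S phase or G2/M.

The standard analysis is appropriate here. A difficulty with these mice arises when GFP is used as a stand-in for αSMA early after infarction. At day 4, most GFP-positive cells contain the protein, but about four in five cells with the protein lack GFP. A GFP-negative gate then holds most of the αSMA-positive cells, which is why live sorts on the reporter are normally done at day 10, when the two agree closely.

In this experiment, the antibody defines the groups. A cell containing αSMA enters the positive group whether or not it is green. This is equally true of a cell whose GFP has yet to appear and of a vascular mural cell that never shows GFP. Both are non-myocytes containing αSMA, which is the population the investigator wants to measure.

The procedure is as follows.

1. Harvest on day 4, digest the ventricles, and prepare a single-cell suspension of non-myocytes.
2. Label dead cells with a fixable viability dye, then wash, fix and permeabilise the sample.
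3. Stain with the far-red αSMA antibody and a DNA dye such as DAPI, keeping cell numbers and dye concentration consistent between hearts.
4. Acquire at a low flow rate, recording the DNA signal on a linear scale.
5. Exclude debris and dead cells. Remove doublets using pulse area and width, since two joined G1 cells resemble one G2/M cell in total DNA.
6. Divide the remaining cells into αSMA-positive and αSMA-negative groups with the usual antibody gate.
7. Fit the DNA histogram for each group. Divide the number of cells in S phase or G2/M by the total number in that group.

Each heart supplies one pair of proportions. Keep the day-4 harvest, compare those pairs across animals, and report the result as the cell-cycle difference between αSMA-positive and αSMA-negative non-myocytes.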